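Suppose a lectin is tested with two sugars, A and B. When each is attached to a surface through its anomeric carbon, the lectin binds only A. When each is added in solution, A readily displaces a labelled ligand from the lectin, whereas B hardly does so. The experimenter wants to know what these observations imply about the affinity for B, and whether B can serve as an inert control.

The surface signal counts only sites that tolerate a tether. Displacement counts only sites holding the label. Now add a separate site that buries B's anomeric hydroxyl. It contributes zero to both signals, whatever its dissociation constant, Kd. The data therefore cannot constrain that Kd, and B might bind as tightly as A.

It follows that free B must be measured directly. Titrate both sugars by calorimetry, subtract dilution heats, and repeat flat runs at another temperature. Accept B as a control only if occupancy, [B]/(Kd + [B]), is negligible at the highest working concentration.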